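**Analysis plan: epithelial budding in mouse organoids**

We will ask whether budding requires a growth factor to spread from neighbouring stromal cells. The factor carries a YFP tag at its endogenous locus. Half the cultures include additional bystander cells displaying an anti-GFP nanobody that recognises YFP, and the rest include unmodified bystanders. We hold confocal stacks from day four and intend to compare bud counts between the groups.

Bud counts reflect the ligand that reaches the epithelium, and a nanobody can leave that supply intact even when it recognises the tag. We will therefore require visible YFP accumulation on bystanders before interpreting counts. Failing that, we will substitute bystanders expressing the factor's own receptor isoform and recheck capture and cell health. We will test depletion by comparing epithelial fluorescence at matched stages and source distances with a Mann–Whitney test. Receptor sinks displace only about half the target cells in worms, and their strength here is unknown, so persistent budding will not prove that spreading is unnecessary.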